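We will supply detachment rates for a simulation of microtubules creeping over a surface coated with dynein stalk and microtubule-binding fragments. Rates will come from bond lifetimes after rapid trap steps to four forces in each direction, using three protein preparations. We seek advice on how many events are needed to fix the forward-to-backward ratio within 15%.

The rates would be measured after sudden loading and applied where load builds slowly. If a system remembers how it was stressed, its parameters need not transfer between those regimes, and replication only sharpens the wrong value.

For this fragment, steps inflate forward release relative to slow pulling, perhaps because the loading spike changes the bond. Your simulated surface would slip preferentially one way, with no evidence that a creeping one does.

No event count repairs an asymmetry produced by the protocol, so budget for slow ramps. Use a stationary trap and stage sweeps giving 5–6 pN/s, counting only attachments formed at zero force. Calculate each direction's release rate as the measured loading rate times the rupture-force density, divided by the surviving fraction. Then bootstrap a pilot set to choose the sample size, allowing for a ratio close to one.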